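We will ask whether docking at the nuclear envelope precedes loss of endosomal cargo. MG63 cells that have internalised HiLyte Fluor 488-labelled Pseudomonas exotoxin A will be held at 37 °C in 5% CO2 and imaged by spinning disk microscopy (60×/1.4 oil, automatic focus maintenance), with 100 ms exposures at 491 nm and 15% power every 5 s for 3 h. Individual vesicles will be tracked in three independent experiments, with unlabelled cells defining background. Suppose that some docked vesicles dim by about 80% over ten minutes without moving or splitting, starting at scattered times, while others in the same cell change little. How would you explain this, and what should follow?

A spinning disk illuminates the whole field at each exposure, so vesicles in the same cell and focal plane receive similar light doses. The 2,160 frames add up to 216 s of illumination, which could cause some bleaching, but that would be gradual, shared and under way from the start. It would not make one vesicle lose 80% during just 12 s of exposure while its neighbours hold steady, nor would it begin at scattered times. Focus is maintained, and the dye is largely insensitive to endosomal pH.

The best explanation is therefore that individual docked vesicles are discharging labelled cargo. Next, normalise each trace to stable vesicles in the same cell, measure the interval from docking to the onset of dimming, and compare dimming events per minute tracked in docked and undocked vesicles across the three experiments. Onsets that consistently follow docking, and are rare elsewhere, would support the proposed order. Whether the cargo then enters the nucleus is a separate question, needing a measurement of nuclear signal.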